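Can something that travels with a sample hide what is in it? Enzymes that detect mannan, a sugar polymer from algae, can give no signal in concentrated culture medium, yet work after further purification. Other polymers concentrated alongside it may be blocking them.

In one antibody test of vaccines, the preservative thimerosal follows the sample onto the detection plate and weakens the colour, possibly by damaging proteins there. In both cases, the reading depends on the target's companions.

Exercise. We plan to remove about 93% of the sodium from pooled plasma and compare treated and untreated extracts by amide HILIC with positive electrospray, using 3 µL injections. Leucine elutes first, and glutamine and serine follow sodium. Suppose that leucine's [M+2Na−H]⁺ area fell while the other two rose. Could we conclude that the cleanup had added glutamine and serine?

Solution. We are comparing signals measured in different backgrounds. When a background hinders detection, clearing it raises the signal without adding any target. Here electrospray corresponds to the enzymes or the plate, and sodium to the interfering companion, so untreated plasma probably reads low. Unlike those companions, sodium is also an ingredient of the measured ion, so its removal pulls both ways.

The conclusion would be unjustified. Removing over 90% of plasma sodium can enlarge these adducts for polar amino acids eluting after it, probably because ionization recovers while enough sodium remains to form them. Decreases are expected for early, less polar ones such as leucine. Locate sodium at m/z 226.95, then infuse labelled amino acids after the column while injecting each extract and a solvent blank. If suppression explains the rise, the labelled adduct signals should also be higher with treated plasma at those retention times.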